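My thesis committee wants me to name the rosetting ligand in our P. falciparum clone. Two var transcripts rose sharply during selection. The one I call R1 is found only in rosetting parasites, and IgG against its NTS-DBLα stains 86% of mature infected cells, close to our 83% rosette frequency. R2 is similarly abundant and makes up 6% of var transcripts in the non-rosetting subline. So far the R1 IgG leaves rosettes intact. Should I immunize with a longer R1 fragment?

Bring R2 into the experiment before making more R1. Your staining shows that R1 is probably on the surface, but a passenger displayed beside the adhesin would give the same match to rosette frequency. Low R2 expression in the subline is no reason to discard it.

1. Express both NTS-DBLα regions and, separately, their neighboring CIDRs. Raise the antibodies you lack.

2. Measure binding to uninfected red cells by flow cytometry after an hour on ice, starting at 100 µg/ml. Include established binding and non-binding NTS-DBLα proteins.

3. Titrate both NTS-DBLα IgGs and an irrelevant-variant IgG on rosettes, using 0.1–100 µg/ml for an hour at 37°C.

4. Stain both sublines with each antibody. Dual display has been described only rarely, so investigate overlap with the CIDR antibodies, cross-adsorption and two-color staining.

Do not dismiss R1 yet, since antibodies against true binding domains sometimes fail to block. If R1 also fails to bind, while R2 stains, binds and yields disrupting IgG, name R2. If neither binds, check folding before trying further domains.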